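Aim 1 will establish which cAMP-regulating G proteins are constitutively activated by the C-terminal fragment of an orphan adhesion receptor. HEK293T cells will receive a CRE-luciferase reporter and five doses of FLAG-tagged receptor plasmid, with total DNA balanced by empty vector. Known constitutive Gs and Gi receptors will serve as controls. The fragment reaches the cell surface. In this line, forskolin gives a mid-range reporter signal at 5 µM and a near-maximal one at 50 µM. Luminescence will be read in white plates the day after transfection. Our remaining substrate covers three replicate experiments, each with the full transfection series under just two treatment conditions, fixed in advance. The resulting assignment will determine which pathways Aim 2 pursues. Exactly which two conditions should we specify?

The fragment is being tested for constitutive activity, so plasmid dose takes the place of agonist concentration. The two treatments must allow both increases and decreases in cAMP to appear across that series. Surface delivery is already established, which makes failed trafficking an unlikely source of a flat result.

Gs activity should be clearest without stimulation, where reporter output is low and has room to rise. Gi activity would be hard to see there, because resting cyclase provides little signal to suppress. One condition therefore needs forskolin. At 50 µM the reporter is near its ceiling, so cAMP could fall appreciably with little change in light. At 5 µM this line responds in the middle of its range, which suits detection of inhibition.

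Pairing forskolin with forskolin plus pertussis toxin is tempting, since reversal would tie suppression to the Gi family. Whether it is worth giving up the unstimulated series depends on what would happen if the fragment activated both Gs and Gi. The reporter shows only their net effect, and more plasmid strengthens both, so they could cancel at 5 µM across the whole titration. A basal rise beside that flat curve would be read as Gs alone, with both control receptors behaving perfectly. I cannot tell in advance whether this fragment couples to both, but Aim 1 must be able to recognize it if it does.

Pertussis toxin removes the Gi/o contribution, so the difference between the two series would expose inhibition even when stimulation offsets it. The toxin series also tests for Gs, because a mid-range signal has room to rise once the opposing input is gone. Little is therefore lost by omitting vehicle.

I would specify 5 µM forskolin alone and 5 µM forskolin after overnight pertussis toxin at 100 ng/mL, each normalized to its own empty-vector wells. An upward shift with toxin would support Gi/o, and a dose-dependent rise above vector in toxin would support Gs. I would confirm that toxin abolishes suppression by the Gi control. I am fairly confident in this pair, although very weak coupling could be missed.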